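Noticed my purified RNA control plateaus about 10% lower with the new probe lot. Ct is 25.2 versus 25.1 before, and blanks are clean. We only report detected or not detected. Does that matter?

No, that doesn't matter for a detected or not detected result. Plateau height often varies between probe lots because of small differences in concentration, labelling and background fluorescence. Your call depends on the curve crossing the threshold, which happens well before the plateau. A shift of 0.1 cycles is within normal run variation, and your blanks are clean.

Keep your usual threshold, record the comparison with the lot number, and carry on. If your lot acceptance procedure calls for a weak positive, run a few replicates at about three times the detection limit, since that tests sensitivity more directly than a control at Ct 25.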